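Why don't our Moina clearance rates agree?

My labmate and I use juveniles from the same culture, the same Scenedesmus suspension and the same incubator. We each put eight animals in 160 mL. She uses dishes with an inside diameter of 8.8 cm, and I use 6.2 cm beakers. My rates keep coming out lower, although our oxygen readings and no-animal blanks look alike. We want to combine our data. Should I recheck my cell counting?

A clearance rate depends partly on the shape of the water the animal swims in. Divide water depth by internal diameter: hers is 2.6/8.8, about 0.3, while yours is 5.3/6.2, about 0.85. Over such a gap, expect roughly twice the resting, swimming slower by a third or more, and less grazing. Fewer food encounters are the likely link, though that rests on correlation. Blanks and oxygen readings cannot reveal a behavioural change, so your counts may be perfectly good.

Have one person run both containers together, with about six grazed and six blank replicates of each. Equalise body size, stocking, starting food and intermittent mixing. Work out clearance as V × ln(Cc/Cg)/(Nt), where V is volume, Cc and Cg are final blank and grazed densities, N is animal number and t is time. That measures the container difference directly.

Until then, keep the datasets separate, and don't scale up your rates by the loss of speed, which is not a clearance correction. For future work, agree on one diameter and fill depth.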